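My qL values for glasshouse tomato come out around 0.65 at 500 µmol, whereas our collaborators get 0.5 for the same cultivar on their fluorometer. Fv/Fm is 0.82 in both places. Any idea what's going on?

My best bet is that the two instruments obtain Fo′ differently. Since qL = [(Fm′ − F)/(Fm′ − Fo′)] × Fo′/F, a high Fo′ inflates it without affecting Fv/Fm. At an NPQ of about 1, simply using dark Fo in place of Fo′ turns 0.50 into roughly 0.64. An ineffective far-red routine can do much the same.

Swap raw Fo, Fm, F and Fm′ values, and recalculate both datasets with Fo′ = Fo/(Fv/Fm + Fo/Fm′). If the gap closes, adopt that method in both labs. Compare ΦPSII too, because it doesn't depend on Fo′.

If ΦPSII also differs, check the light next. Measure it at the leaf plane with the same sensor, and compare actinic colours, since 500 µmol of blue and red are not equivalent. Then match induction times, allowing 15–20 minutes or until F is steady, as early readings give lower qL.

The remaining possibility is a real difference between the plants. Tomatoes grown in brighter light keep QA more oxidised at a given irradiance while having the same Fv/Fm. Running both fluorometers on the same five or six leaves will separate that from an instrument effect. Use the youngest fully expanded leaves, at the same temperature and time of day.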